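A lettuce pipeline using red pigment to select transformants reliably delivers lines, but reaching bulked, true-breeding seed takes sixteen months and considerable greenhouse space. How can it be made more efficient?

The biggest saving is probably to identify homozygotes by DNA in the T1, so their T2 seed becomes your bulk stock. If you currently progeny test and then bulk, that removes a generation of about four months.

1. Screen T0 plants for copy number by digital PCR or calibrated qPCR, and keep three to five single-copy events per construct. Favour moderate, even colour. With RUBY under the lettuce ubiquitin promoter, even vigorous dark reds can set only 0 to 50 seeds, probably through poor pollen, and may yield no homozygotes. Give indispensable ones wild-type pollen from the first flower, though this adds a generation. If your seed counts show this pattern, switch to the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.
2. Sow about 32 T1 seeds per event in plugs, discard the greens, and assay the pigmented ones, darkest first. About a third should be homozygous, but shade alone won't reliably identify them.
3. Grow two or three homozygotes per event in 1 to 2 litre pots, staked and bagged, to save bench space.
4. Hasten bolting with 18 to 20 hour days at about 25 °C, cooling to 22 °C for flowering. For slow bolters, trial 10 to 20 mg/L GA3 on a few young rosettes.
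5. Confirm each stock with 30 seedlings from the first ripe heads, which also reveals early silencing.

I'd aim for eleven to twelve months. Without a dosage assay, keep eight red T1 plants per event and progeny test their earliest seed. That takes more space but hardly more time, and gives a 96% chance of including a homozygote if segregation is normal. If cultivar is negotiable, a fast-bolting leaf type saves further weeks.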